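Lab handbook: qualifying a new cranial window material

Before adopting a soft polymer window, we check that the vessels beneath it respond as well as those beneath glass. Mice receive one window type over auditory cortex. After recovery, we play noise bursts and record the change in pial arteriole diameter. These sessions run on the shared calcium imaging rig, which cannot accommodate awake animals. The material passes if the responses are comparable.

1. Leave out chlorprothixene. It can almost stop evoked dilation, making both windows look equivalent while wide-field calcium signals appear normal.
2. Maintain all mice on about 1% isoflurane, which keeps or enlarges the response. Exceeding roughly 1.5% reportedly reduces it.
3. Time your measurement from anaesthetised pilots, because the peak arrives late. Report 100 × (peak − baseline) / baseline.
4. Confirm that arterioles under glass widen clearly more with sound than in silence. Evidence for this regimen is sparse and inconsistent across labs, so it needs checking here.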